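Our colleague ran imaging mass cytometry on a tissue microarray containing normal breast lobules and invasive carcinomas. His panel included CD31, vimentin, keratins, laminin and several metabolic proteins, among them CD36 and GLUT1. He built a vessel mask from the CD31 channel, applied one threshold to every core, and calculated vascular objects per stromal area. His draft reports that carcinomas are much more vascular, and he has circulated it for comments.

A CD31 mask with a common threshold is standard, but it compares fairly only if vessels are equally detectable in both tissues. Most normal lobular capillaries can be CD36-positive with no detectable CD31 or von Willebrand factor. Carcinoma vessels mostly have CD31 and lack CD36, so his mask may selectively discard normal vessels.

He should rebuild it from objects positive in either channel. Adipocytes must be removed by morphology, plasma cells excluded with help from vimentin, and pericytes merged into their vessels. Before accepting CD36-only objects, he should look for laminin sheaths, connections to CD31-positive vessels and, on an adjacent section, red cells in single file.

He can then count each profile once per area, separately for intralobular, interlobular and tumor stroma. Dividing his old tumor-to-normal ratio by the new one, over identical regions, gives the inflation.

Reports from different laboratories are mixed, and metal-tagged antibodies have their own detection limits. He should check the CD36-only fraction at several thresholds before revising his conclusion.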